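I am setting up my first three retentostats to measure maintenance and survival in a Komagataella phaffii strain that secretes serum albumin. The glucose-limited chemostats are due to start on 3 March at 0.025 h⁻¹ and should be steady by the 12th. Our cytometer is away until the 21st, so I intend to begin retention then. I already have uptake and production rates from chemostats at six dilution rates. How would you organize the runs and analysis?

Move the chemostat start to 9 March, with the batch phase just before it. The 21st then falls at about seven volume changes (dilution rate times hours) instead of nearly eleven. Confirm steady state and switch all three that day.

Waiting looks harmless because it adds few generations, but it can change how cells adapt to scarcer glucose. Your schedule risks nearly doubled maintenance, with poorer survival and biomass yield. That estimate rests on a single strain, and only replicates at different durations would show your own tolerance.

For each vessel, fit biomass accumulation using qS = μ/YXS + mS + qP/YPS, which divides glucose uptake among growth, maintenance and albumin production. The Y terms are maximum yields. Use rates per viable biomass, and track death throughout.

For an independent prediction, regress your chemostat values of qS − qP/YPS against growth rate μ in moving windows of three dilution rates. Take the intercept, mS, and slope, 1/YXS, where they stabilize. If biomass undershoots that prediction, check switch timing, filter leakage and feed delivery.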